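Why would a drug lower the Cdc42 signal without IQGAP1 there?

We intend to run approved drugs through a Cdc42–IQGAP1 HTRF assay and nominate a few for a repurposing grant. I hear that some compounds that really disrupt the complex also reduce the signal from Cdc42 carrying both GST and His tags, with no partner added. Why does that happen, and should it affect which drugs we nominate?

It does happen, and the likeliest reason is that the compounds bind the Cdc42 part of the fusion. They leave His-GST unchanged, which argues against a general effect on tags, antibodies or optics. Some, at least, also shift the thermophoresis of GST-free Cdc42, whereas leads inactive in both controls do not. That falls short of proving specific binding, since unfolded or aggregated Cdc42 could look the same, particularly with poorly soluble drugs.

Whatever the cause, rejecting on dual-tagged Cdc42 alone loses real disruptors. Run dose responses on it and on His-GST, each at 100 nM in the same buffer with the same antibodies. Drop drugs that reduce His-GST at similar doses and retain those that spare it.

Where only the Cdc42 control falls, I would compare binding to GST-free Cdc42 and an unrelated protein with the same tag and label, looking for a response confined to Cdc42. Check EGF-induced Cdc42 activation too before claiming inhibition in cells.

For the grant, nominate drugs that spare His-GST, show no indiscriminate binding and reduce native co-immunoprecipitation.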